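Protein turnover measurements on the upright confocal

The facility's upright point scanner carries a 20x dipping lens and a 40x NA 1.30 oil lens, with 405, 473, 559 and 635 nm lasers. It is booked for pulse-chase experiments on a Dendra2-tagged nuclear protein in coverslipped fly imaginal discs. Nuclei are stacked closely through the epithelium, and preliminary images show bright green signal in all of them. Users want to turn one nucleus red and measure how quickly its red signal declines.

1. Choose the NA 1.30 lens and a nucleus about 20 µm under the coverslip. High aperture is what lets primed conversion, driven by blue plus red light, stay within about 4–8 µm axially with no added optics. Near NA 1.05, expect a zone spanning more than one nucleus.
2. Leave 405 nm off. It converts overlying and underlying nuclei, whose signal could contaminate the decay curve.
3. Deliver 473 nm at 2–4 µW and 635 nm at 1–2 mW, checked with a meter, since software percentages differ between instruments. Keep near 1:500, as stronger blue bleaches the tag.
4. Put both lasers in the same scan. Sequential frames would let the millisecond intermediate decay.
5. Sweep a region within the nucleus at roughly 2 µs per pixel, because speed keeps the zone thin. Continue for up to a minute, checking at 559 nm between bouts.
6. Reslice a stack before starting the chase. The quoted thickness is a gel value, and oil optics may blur it in aqueous tissue.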